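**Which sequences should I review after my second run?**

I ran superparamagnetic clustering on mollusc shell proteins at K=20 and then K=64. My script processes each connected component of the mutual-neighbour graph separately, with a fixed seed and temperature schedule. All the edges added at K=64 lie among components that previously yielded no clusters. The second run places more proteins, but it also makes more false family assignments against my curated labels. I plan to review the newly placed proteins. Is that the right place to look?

Yes, start with those proteins.

Raising K can mislead you when established clusters gain edges. The extra links probably blur family boundaries, so proteins that were already clustered can supply most of the new errors while the newcomers take the blame. In that situation, it helps to raise K gradually and freeze earlier assignments.

Your added edges, however, lie entirely among components that had produced no clusters. Every component containing an established cluster has the same graph as before, and you process it separately with the same seed and temperatures. Its assignments therefore stay the same, and freezing them would protect nothing. The extra false assignments belong to the new clusters.

Take each new cluster with at least four annotated members and give it the label shared by at least half of them. List the members that disagree, then inspect their alignments for short matches or low-complexity regions, which are common in shell proteins. Keep the additions if their accuracy meets your needs, and leave doubtful ones unassigned.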